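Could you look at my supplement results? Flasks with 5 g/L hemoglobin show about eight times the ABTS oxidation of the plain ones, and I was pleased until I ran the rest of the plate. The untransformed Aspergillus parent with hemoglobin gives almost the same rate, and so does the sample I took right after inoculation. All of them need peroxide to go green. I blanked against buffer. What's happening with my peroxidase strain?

You're almost certainly measuring the hemoglobin itself. Its heme catalyzes ABTS oxidation with peroxide, which explains why the parent matches your producer and why the activity is there before anything has grown. A buffer blank removes none of that. Your strain may be making enzyme perfectly well, and the supplement may even be helping, but this plate can't tell you, so set the eightfold figure aside.

To confirm it, assay uninoculated medium with and without hemoglobin. I'd expect the supplemented medium to give about the same rate as your time-zero sample. Also compare producer and parent in plain medium, since that difference is your real baseline. Boiling isn't a clean control here, because denatured hemoglobin and released heme can remain active.

You may be able to rescue the experiment from saved supernatants. If your enzyme is His-tagged, exchange the broth into binding buffer, capture it on nickel resin, wash well and assay the desalted eluate. Otherwise, use a small anion exchange column at about pH 6, where most secreted fungal peroxidases bind and hemoglobin mostly doesn't. Take the supplemented parent through the same steps to reveal carryover, and spike a portion with known enzyme to check recovery. Desalting alone won't remove hemoglobin.

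If yours is a manganese or versatile peroxidase, a quicker option is to follow Mn(III) malonate formation at 270 nm, using 0.5 mM manganese sulfate and 0.1 mM peroxide in 50 mM malonate at pH 4.5, with and without manganese. Check that the supplemented parent reads near zero.

Next time, grow producer and parent in triplicate, with and without hemoglobin, and subtract the matching parent at each time point, because the background changes as the fungus digests the supplement. Try 0.5 g/L hemoglobin too, for less interference, and include autoclaved soy protein at 5 g/L or skim milk at 7.5 g/L. These can raise yields as much as hemoglobin without the heme background, whereas albumin alone can understate the protein effect. That doesn't hold in every lab, so check it in your strain. If the background still swamps the signal, a Western blot will at least show whether you're getting more secreted protein.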